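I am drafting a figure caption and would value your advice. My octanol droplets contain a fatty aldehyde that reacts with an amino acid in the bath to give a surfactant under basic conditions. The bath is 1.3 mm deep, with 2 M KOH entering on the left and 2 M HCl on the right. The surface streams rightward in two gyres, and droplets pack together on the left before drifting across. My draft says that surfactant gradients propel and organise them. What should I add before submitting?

Add two runs with identical feeds and depth, one lacking the aldehyde and one lacking the amino acid. Feeds this strong can create gyres without forming surfactant, so rightward streaming does not establish Marangoni propulsion. Compare velocity maps and droplet packing as separate outcomes. If gyres persist at similar speed while packing disappears, write that the feeds circulate the droplets and the surfactant clusters them. Describe buoyancy as a possible cause until you have matched the densities of the feeds and bath and seen the gyres weaken.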